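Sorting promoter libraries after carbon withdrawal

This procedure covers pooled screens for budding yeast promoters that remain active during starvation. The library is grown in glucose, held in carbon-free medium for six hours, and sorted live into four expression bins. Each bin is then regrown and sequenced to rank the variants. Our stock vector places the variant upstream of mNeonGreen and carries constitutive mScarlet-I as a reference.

Binning on green/red would put active promoters in the weak bins. Starvation strongly acidifies some cells, dimming mNeonGreen but largely sparing mScarlet-I, despite their similar commonly quoted pKa values.

1. Clone the library upstream of mScarlet-I and remove the red reference, so that the acid-tolerant color reports expression.
2. Gate single, unbudded cells, because attached cells distort size estimates.
3. Bin on red height divided by forward-scatter height, since size approximates general expression.
4. Before sorting, starve constitutive controls of both colors identically. Red/scatter should give one peak even if green gives two.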